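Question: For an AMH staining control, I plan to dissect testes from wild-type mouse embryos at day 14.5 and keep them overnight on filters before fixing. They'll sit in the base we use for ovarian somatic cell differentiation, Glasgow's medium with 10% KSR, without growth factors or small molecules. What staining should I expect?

Best answer: Borrowing from an ovarian recipe raises the question of whether XY cells will receive a cue that diverts them, even after it's washed away. ES-derived aggregates do turn ovarian in the full protocol, possibly from a lasting response to the WNT activator CHIR99021. They need 20 μM IWR1 on day 4, with BMP4 and FGF9 retained, to become Sertoli-like.

That explanation requires exposure to the activator while fate is still open. Your tissue never meets it, and its Sertoli cells have already formed in the embryo.

Expect strong cytoplasmic AMH in the testis cords. Culture overnight in the plain base, add no inhibitor, and fix and stain normally.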